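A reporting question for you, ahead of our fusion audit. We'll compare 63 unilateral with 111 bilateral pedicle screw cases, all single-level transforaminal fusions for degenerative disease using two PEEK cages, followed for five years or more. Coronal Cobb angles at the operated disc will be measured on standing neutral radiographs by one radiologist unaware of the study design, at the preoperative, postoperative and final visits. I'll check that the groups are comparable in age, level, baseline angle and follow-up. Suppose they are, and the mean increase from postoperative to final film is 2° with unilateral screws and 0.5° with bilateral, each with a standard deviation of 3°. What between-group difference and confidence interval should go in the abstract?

I'm picturing the patient at each film. At the postoperative visit they are sore, perhaps leaning away from the pain, whereas years later they stand more naturally. Could that change in posture masquerade as progression? It could for a whole lumbar curve, but this angle spans one disc held by two cages and screws, leaving little room for posture to act. To explain the result, guarding would have to shift that segment by 1.5° more in one group, on average and in a consistent direction. That seems unlikely, and gradual settling on the less supported side is part of the outcome you want to capture.

Then I wonder about measuring so small a change, given that a single Cobb reading can be off by a few degrees. Random reading error is already included in the 3° standard deviations, so it limits statements about individuals without invalidating the difference in means. The radiologist can see the screws, but being unaware of the study design makes a systematic bias of this size unlikely.

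So I can use the ordinary comparison of independent groups. The difference is 2.0° minus 0.5°, or 1.5°. Its standard error is 3 × √(1/63 + 1/111), which is 0.47°. With 172 degrees of freedom, the multiplier is 1.97, giving a margin of 0.93°.

For the abstract I would write: "From the postoperative to the final radiograph, the coronal Cobb angle at the operated level increased by a mean of 2.0° with unilateral fixation and 0.5° with bilateral fixation (difference 1.5°, 95% CI 0.6° to 2.4°; p = 0.002)." I'd describe it as an association, since fixation wasn't randomised, and leave any claim about the clinical importance of this small difference to the symptom and revision data.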